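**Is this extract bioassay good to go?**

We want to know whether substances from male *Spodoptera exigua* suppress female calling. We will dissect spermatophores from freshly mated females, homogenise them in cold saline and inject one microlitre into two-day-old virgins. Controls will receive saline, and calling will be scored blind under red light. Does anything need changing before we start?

**Best answer**

You will credit an effect to the maker of a material that has since passed through someone else. A bioassay responds to whatever the extract contains, including anything acquired on the way. Secretions from the mated female could suppress calling, and you would call them a male signal. Saline controls cannot reveal that.

You can largely bypass her. Interrupt virgin pairs gently at five minutes, and the male will carry on and complete his spermatophore externally. Keep him in a clean container, collect only finished, undamaged specimens and snap-freeze them. Test this extract beside your original one and a virgin female tract extract, since brief coupling could leave traces. Standardise the time to freezing, and don't describe the material as unprocessed: at least one protein is cleaved even without her, evidently by an enzyme he supplies.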